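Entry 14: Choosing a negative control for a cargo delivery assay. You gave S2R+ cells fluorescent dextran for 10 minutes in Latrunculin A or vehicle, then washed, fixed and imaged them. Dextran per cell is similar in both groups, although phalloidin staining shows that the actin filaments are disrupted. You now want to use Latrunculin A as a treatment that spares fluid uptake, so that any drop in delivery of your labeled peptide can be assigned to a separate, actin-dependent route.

Do not assign the route yet, because these images do not show that fluid entry is spared. Dextran per cell is what entered minus what left, and S2R+ cells can expel about 40% of their load within 5 minutes. Latrunculin A slows this exit while also cutting entry by more than half. Treated cells therefore catch up during a long pulse, and your peptide could be entering with the bulk fluid after all. Phalloidin confirms drug activity but cannot separate these effects.

The first step matters most.

1. Repeat the assay with a 1-minute pulse of 1–2 mg/mL dextran, timing each dish individually. If it is dim, improve detection or raise the concentration, and keep the pulse short.
2. Add 3-, 5- and 10-minute pulses. Give every dish 30 minutes of drug or vehicle in total, including the pulse.
3. Measure exit separately. Load untreated cells for about 2 hours, wash, and chase in dextran-free medium with drug or vehicle. Measure the fraction remaining, sampling densely over the first 5 minutes.
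4. Take the initial fractional loss per minute as the efflux constant k. Signal stays within about 10% of true entry only for pulses under 0.2/k minutes, so shorten yours if needed. Long loading fills slowly emptying compartments and may make k look too small.
5. If the label is FITC, add 30 mM ammonium chloride after fixation, since acid quenching resembles dextran loss.
6. Check that control uptake is roughly linear around the shortest pulse, then plot the treated-to-control ratio against pulse length.

An early deficit that fades, together with slower efflux, means that the drug inhibits both directions and cannot serve as your control. The evidence for these timings is limited to one cell line at single doses, so let your own time course set the pulse before you test the peptide.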